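Dye assays measure surfactants collected from seawater on two kinds of cartridge. Pooling the extracts promises more signal, but negatively charged surfactants from one hide positively charged ones from the other, probably by pairing with them and blocking the dye.

PCR finds mycoplasma carriers from sheep nasal swabs. Undiluted extracts can test negative where tenfold dilutions test positive, possibly because background DNA inhibits amplification. Both methods are undermined by material accompanying the target.

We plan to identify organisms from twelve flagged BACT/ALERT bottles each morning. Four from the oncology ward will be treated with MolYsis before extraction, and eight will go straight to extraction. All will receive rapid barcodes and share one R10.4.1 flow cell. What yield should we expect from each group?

Differently prepared extracts will meet in one detector, where an interferent from any of them can affect all. Here the pores are vulnerable, as the dye reaction and PCR were. Depleted extracts can kill them, probably through carryover, so both groups could yield little and organisms could go unidentified. Dilution is not an established remedy.

Depletion offers only about 1.6-fold more useful data, because cultured broth is already mostly microbial. For all twelve bottles:

1. Extract 1–1.5 mL of untreated broth with the BiOstic Bacteremia kit, which removes inhibitors.
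2. If A260/230 is below 2.2, clean with 1.8× AMPure XP beads and remeasure.
3. Leave persistently impure extracts out of the pool.
4. Use 200 ng per barcode, and remove human reads computationally.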